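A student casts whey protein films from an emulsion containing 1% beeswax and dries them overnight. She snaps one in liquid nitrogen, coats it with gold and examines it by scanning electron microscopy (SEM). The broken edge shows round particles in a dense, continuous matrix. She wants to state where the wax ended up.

Start with how the image forms. Slow drying lets some wax reach the faces while the rest stays trapped. A gold-coated fracture mainly shows relief, so wax-rich and protein-rich zones can look continuous. Dispersed and partly layered films can therefore give the same picture, and separating them requires a signal that follows lipid. Add Sudan III to the wax before emulsifying, recast, and inspect cross-sections by light microscopy. Also image both faces by SEM, since even the underside can collect wax. Conclude "dispersed" only if dye spans the thickness without bands and both surfaces agree.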